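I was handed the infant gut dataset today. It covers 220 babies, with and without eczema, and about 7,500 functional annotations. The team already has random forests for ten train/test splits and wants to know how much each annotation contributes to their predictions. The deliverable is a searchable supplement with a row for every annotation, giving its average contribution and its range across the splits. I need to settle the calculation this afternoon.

My default would be mean absolute SHAP values. Is there any reason to avoid them with so many correlated features?

I would hesitate if I were cutting each split's ranking at its knee and keeping only the annotations common to all ten. One miss is then fatal, and Gini averaged over about 20 forests can preserve a list where SHAP leaves little, despite similar accuracy. Labs disagree on how general that is, so for such a job I would compare selection frequencies on the same splits. Repeated pruning would also send me back to earlier rounds if the groups separated easily.

But this supplement has a row for every annotation. There is no cutoff to miss and no pruning. An annotation that scores low once just gets a lower mean and perhaps a wider range. SHAP measures the contributions the team asked about, so I will use it as usual.

1. I will check each forest's test AUC, since explaining a poor classifier would say little about eczema.
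2. I will compute tree SHAP values for each split's held-out babies, always for the eczema class and on the same output scale.
3. I will confirm that each baby's values, added to the baseline, recover the model's prediction.
4. Within each split, I will average each annotation's absolute values across babies, so that positive and negative contributions do not cancel.
5. I will report the mean, minimum and maximum of those ten averages for every annotation.

The legend needs to explain that the splits share babies, so the ranges are descriptive and are not confidence intervals. I will also note that correlated annotations can divide credit among themselves, which means a small value does not rule out an association. Then I can export the complete table.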